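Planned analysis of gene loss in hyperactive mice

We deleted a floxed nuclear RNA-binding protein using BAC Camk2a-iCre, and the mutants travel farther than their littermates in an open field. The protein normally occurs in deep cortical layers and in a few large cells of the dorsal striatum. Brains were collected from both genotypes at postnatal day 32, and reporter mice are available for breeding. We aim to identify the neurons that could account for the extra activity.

Our working assumption is that deletion includes striatal cholinergic interneurons. Listing only projection neurons as targets would be unsafe, because this line also recombines in about eight of every ten cholinergic cells in the striatum. If they account for most striatal expression and the allele excises well, positive nuclei should decline by 80–90%, with no cell death required.

First, we will verify the driver's stock identity, as this expectation cannot be transferred to other Camk2a lines.

Second, we will double-label control sections for the protein and choline acetyltransferase (ChAT). Double-positive cells divided by all protein-positive cells gives f. Dividing instead by all ChAT cells shows how much of that population expresses the gene.

Third, we will cross the driver to the reporter and calculate r as reporter-positive ChAT cells divided by all ChAT cells. Prior evidence is limited, and CaMKIIα staining would miss earlier transient Cre activity.

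Fourth, we will predict the proportion of nuclei remaining as 1 − f × r. For illustration, f = 0.95 and r = 0.8 give 0.24. The calculation presumes that residual protein is gone and noncholinergic expressing cells keep the gene.

Fifth, a blinded scorer will count positive nuclei per square millimeter in matched mutant and Cre-negative sections, averaging within each mouse. The loss may exceed or fall short of the prediction because recombination efficiency depends on the locus.

Sixth, we will measure ChAT cell density. Stable density with protein loss will be read as deletion in surviving neurons, and reduced density as possible cell loss or marker downregulation.

If cortex and interneurons are both affected, either could explain the hyperactivity, and we will compare cortical viral Cre with ChAT-Cre. The latter also targets cholinergic neurons elsewhere, including most in the basal forebrain. Should those express our gene, a striatal attribution will require local deletion or rescue.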